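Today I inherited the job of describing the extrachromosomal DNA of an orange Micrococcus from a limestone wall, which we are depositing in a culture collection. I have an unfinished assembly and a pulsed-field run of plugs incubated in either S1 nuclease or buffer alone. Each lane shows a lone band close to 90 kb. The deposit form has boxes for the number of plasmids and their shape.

I'm tempted to enter "one, linear," but two plasmids could look identical to this. A circle stuck in the buffer-only well would, once opened, travel with any linear molecule of its size. To separate those possibilities I need a Southern blot that keeps the wells, probed for each candidate replicon in the assembly. A trapped circle will light up the well before S1 and the band afterwards.

Shape needs its own test, as circles sometimes enter gels untreated. One cut far from the supposed ends will leave a circle full length but split a linear plasmid in two.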